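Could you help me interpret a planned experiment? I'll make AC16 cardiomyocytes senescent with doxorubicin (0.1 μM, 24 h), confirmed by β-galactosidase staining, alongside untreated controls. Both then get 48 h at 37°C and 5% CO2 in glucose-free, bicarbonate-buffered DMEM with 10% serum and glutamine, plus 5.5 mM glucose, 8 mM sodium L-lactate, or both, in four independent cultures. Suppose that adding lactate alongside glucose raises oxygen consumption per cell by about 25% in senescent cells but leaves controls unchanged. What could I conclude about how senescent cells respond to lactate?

You could conclude that doxorubicin-induced senescent AC16 cells increase their respiration when given extra lactate, even with glucose available, while untreated cells do not. That is consistent with greater use of lactate as an oxidative fuel.

The comparison supports this because glucose is held at 5.5 mM and each cell type is measured against its own glucose-only baseline. Senescent cells tend to be larger and contain more mitochondria, which can raise their oxygen consumption per cell, but that baseline difference is already accounted for in the 25% increase. With your four independent cultures, test the interaction between senescence and lactate, since the claim is that the two responses differ.

One might wonder whether 8 mM lactate acts by changing pH, but you are adding the sodium salt. With a pKa near 3.9, lactate takes up almost no protons at pH 7.4, and bicarbonate with 5% CO2 buffers the medium well. Lactate does enter cells with a proton, but the resulting dip in cytosolic pH should be small and corrected within minutes, against an exposure of 48 hours. A pH shift is therefore not a credible explanation for this result.

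The lactate-only arm adds a useful comparison. If senescent cells maintain respiration there, they can cope with very little glucose, although glutamine and serum also supply fuel. Oxygen consumption does not identify which carbon is being burned, so a stronger claim that lactate itself feeds the TCA cycle would call for 13C-lactate tracing.

For the experiment as planned, you could write: "In the presence of glucose, 48 hours of lactate supplementation increased oxygen consumption by about 25% in senescent AC16 cells, with no detectable change in controls."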